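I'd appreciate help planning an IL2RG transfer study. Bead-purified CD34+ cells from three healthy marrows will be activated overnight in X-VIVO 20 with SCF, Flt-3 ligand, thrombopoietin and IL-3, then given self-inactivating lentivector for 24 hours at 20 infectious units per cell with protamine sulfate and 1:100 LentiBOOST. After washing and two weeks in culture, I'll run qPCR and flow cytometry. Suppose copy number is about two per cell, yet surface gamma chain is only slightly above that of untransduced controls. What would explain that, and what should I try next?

It helps to set what you are adding beside what is already there. Two copies per cell, distributed randomly, would put vector in about 86% of cells. Uneven transduction will lower that, but probably not to a small minority, and two weeks of division should dilute most unintegrated DNA. Delivery therefore looks adequate.

Your healthy cells, however, already make gamma chain from one active IL2RG copy, and so do the untransduced controls. As a rough illustration, if each vector copy gives a quarter of native output, two copies raise synthesis only 1.5-fold. That is a small shift on a flow histogram spanning perhaps tenfold. Trafficking and receptor turnover can shrink the surface increment further. A weak or silenced cassette could look the same, so this background prevents you from judging expression well.

I also considered whether vector, protamine and LentiBOOST might injure progenitors or skew their progeny towards cells with less gamma chain. Your doses and 24-hour exposure are conventional and generally tolerated. To hide a severalfold increase, toxicity would have to remove most transduced cells or greatly alter the lineage mixture. Retaining two copies per cell after two weeks argues against the former, and two weeks of cytokines should shape lineage much more than one day of enhancers. It is an unlikely explanation, and ordinary cell counts and lineage markers would reveal an effect that large.

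The likeliest reading is successful transfer with modest expression on top of normal endogenous protein, so I would not raise the vector dose. Confirm transcription with vector-specific RT-qPCR, including DNase treatment and a no-RT control. Then transduce IL2RG-deficient cells, such as ED-7R or a knockout T-cell line, at a similar copy number, and measure surface gamma chain and cytokine-induced STAT5 phosphorylation. If both are restored, move to patient or knockout CD34+ cells and test rescue of T and NK differentiation. Revisit the promoter or cassette only if expression is also poor in the deficient cells.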